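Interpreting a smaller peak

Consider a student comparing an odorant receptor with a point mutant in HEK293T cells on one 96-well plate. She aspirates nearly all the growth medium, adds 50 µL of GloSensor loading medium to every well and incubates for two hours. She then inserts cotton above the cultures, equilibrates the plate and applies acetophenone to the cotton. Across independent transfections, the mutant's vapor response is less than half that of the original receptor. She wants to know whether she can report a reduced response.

The usual analysis subtracts unstimulated traces and compares peaks, and its weakness is that it credits any difference to the receptor. That misleads when some wells hold less medium during exposure, since a thin layer depresses the signal despite quicker diffusion. Here, however, aspiration was followed by refilling, and both constructs met the vapor under 50 µL. Volume cannot explain the gap.

She should therefore proceed normally. For each transfection, she subtracts each construct's unstimulated trace, divides the mutant's peak by the original receptor's peak, and reports the reduced response with its variation across repeats.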